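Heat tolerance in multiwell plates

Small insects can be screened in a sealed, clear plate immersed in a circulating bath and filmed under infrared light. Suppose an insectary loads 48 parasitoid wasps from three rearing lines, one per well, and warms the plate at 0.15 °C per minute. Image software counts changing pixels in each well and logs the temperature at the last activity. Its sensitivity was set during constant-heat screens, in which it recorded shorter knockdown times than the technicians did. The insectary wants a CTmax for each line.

An immersed plate shares a weakness with submerged vials, since the camera sees changes in the water as well as in the animal. The software can miss a trembling leg and finish early, or count a passing bubble and finish late. Short static times show only that the first error prevailed in that assay. When the same threshold is used through a long warming run, spurious activity after coma probably prevails, making an inflated CTmax the likelier result.

The size follows from temperature error = heating rate × timing error. A single speck crossing a well 20 minutes after coma would add 3 °C here. The mechanism is plausible but unconfirmed, and no correction transfers between instruments, so the sign must be measured for every kind of assay.

First, run a plate of dead wasps and empty wells over the full temperature range. Note whether pixel noise rises, and take the largest motionless signal per bin as the threshold. Repeat this whenever the species or assay changes.

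Second, add up the pixel counts in bins of about 15 seconds, subtract the threshold, and record negative results as zero.

Third, chart each well against measured temperature. Examine the images whenever the endpoint comes long after activity has peaked and died away, especially if many wells finish together.

Fourth, and most importantly, have a technician score wells from every line in both assays. Compute software minus technician values for each assay, and test for method effects and method-by-line interactions. The lines may keep their order even though all their limits are overstated.

Fifth, track positions to obtain each wasp's last crossing of the well's midline. Use the body centre in manual checks too, and report the number that never cross.

Sixth, compare total distance moved, which may separate lines that last activity cannot.

Without this validation, the screen provides only a relative index of tolerance.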